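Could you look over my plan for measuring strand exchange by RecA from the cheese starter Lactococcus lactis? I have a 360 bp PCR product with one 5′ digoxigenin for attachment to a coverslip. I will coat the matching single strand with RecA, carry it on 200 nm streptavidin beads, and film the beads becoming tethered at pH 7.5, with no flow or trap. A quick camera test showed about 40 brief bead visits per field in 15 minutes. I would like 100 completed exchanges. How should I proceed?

Rebuild the target first. Short, fully duplex DNA reacts in a tube, but when anchored and under no force it gives almost no exchange with E. coli RecA at pH 7.5. Your protein could look inactive because of its substrate. Single-stranded ends, which probably ease invasion, bring stable tethering to roughly 10–20% of encounters.

1. Keep the anchored strand at 360 nucleotides, fully complementary to the invader. Use nested primers to define a central 284-nucleotide outgoing strand, leaving 38 nucleotides exposed at each end.
2. Run separate PCRs for the anchored, outgoing and invading strands. In each, use a 5′-phosphorylated primer for the unwanted strand, then digest that strand with lambda exonuclease.
3. Gel-purify all three. Anneal the anchored and outgoing strands and gel-purify the hybrid, because bare anchored strands could catch beads without exchange.
4. Attach beads to the invader's 5′ end. Preform filaments with 2 µM RecA, 2 mM ATP and ATP regeneration at pH 7.5.
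5. Add them to the anchored hybrid, record for 15 minutes and wash. Efficiency is surviving tethers divided by all encounters longer than 200 ms.
6. Count as products only tethers whose Brownian motion matches a full-duplex standard. Your existing PCR product can serve if remade with biotin at the far end.
7. Run controls without RecA, with heterologous DNA and with ADP, expecting a few percent at most. Confirm displacement separately by placing the bead on the outgoing strand and comparing its release with controls.

Fields needed equal products / (encounters per field × efficiency × product fraction). Start with 100 / (40 × 0.15 × 0.65), or 26 fields.

These planning values rest on limited work with the E. coli protein, so replace them after a pilot with yours. Exchange may also begin by annealing at the tails, so this design cannot establish how your RecA initiates within intact duplex.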